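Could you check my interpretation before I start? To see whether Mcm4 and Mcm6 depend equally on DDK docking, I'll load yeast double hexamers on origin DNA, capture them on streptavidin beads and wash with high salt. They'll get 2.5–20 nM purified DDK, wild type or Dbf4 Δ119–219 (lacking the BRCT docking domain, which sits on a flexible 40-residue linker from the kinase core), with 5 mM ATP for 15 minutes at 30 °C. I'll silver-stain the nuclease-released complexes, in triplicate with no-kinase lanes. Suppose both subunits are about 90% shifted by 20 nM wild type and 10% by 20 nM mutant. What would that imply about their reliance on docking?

I'm starting with what the gel measures: the fraction of each subunit carrying enough phosphate to migrate more slowly. An unshifted band can still carry a few phosphates, and Mcm4 and Mcm6 may need different numbers to move. The Mcm bands also run close together, so shifted Mcm4 could overlap a neighbour. I'd follow the loss of each unshifted band against the no-kinase lane, using Mcm5 or Mcm7 for loading. Overlap and uneven silver staining could blur a modest difference, but are unlikely to manufacture 90% versus 10% for both subunits.

Next I wonder whether the deletion simply damages the kinase, since that would also reduce both shifts. Treating shifting as roughly first order, the two values imply about a twentyfold difference in rate, so the mutant would need to lose most of its activity for this to be the explanation. That seems unlikely. The BRCT domain is a separate module on a long flexible linker, and Dbf4 motifs M and C, which bind and activate Cdc7, remain. Matching the preparations by intact Cdc7–Dbf4 is sensible, and similar activity on a peptide would confirm the point, but I wouldn't expect damage to explain this result.

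What would I see if one subunit didn't need docking? It would stay well shifted with the mutant while the other collapsed. Saturation could conceal a smaller difference, because 90% is near the ceiling, but the 2.5–10 nM wild-type lanes address that. I'd find the wild-type concentration that matches the 20 nM mutant for each subunit, recognising that this gives only a lower limit on the defect if 2.5 nM already shifts more than 10%.

So I'd read your result as showing that Mcm4 and Mcm6 both rely strongly on BRCT-mediated docking, and to a similar extent at this assay's resolution. The residual shift fits inefficient phosphorylation without that anchor. I wouldn't claim identical dependence at every site, but I'd go ahead as planned.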